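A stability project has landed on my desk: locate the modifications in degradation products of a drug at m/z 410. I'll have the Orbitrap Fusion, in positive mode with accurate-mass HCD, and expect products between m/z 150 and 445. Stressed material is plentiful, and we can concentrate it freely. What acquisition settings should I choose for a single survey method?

Most people would fret about signal from minor products, but I can simply concentrate more material. The harder demand is seeing small and nearly intact pieces in one spectrum. A device can record across a wider interval than it passes efficiently, and nothing in the output marks where it begins to struggle.

I locate a modification by seeing which large fragments shift. If I began at the customary m/z 50, those between about 250 and 445 might be too faint, and distinct products could look alike.

A Fusion's useful HCD range can stop at around fivefold its first mass, probably a transmission limit. Dividing my heaviest needed fragment, near 425, by five gives 85, so I'll draft the survey there. Other groups have had mixed results, which makes the parent drug my test case, alongside two lighter standards. I'll step the start through 50, 70, 85 and 100 without touching energy or filling, and keep the lowest value that preserves the heavy ions' absolute signal. If that is near 85, small amine fragments will get their own scan from 50.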